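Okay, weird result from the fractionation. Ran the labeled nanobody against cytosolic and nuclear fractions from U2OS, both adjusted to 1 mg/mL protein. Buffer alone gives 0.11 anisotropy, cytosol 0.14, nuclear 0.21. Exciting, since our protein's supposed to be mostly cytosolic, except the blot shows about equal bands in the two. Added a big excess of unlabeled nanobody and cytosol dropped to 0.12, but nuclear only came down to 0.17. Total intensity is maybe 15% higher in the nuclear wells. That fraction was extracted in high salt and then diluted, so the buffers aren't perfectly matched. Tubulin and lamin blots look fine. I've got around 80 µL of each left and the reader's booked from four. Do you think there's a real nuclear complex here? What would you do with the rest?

There may be real binding to your protein in the nuclear fraction, but most of that signal looks like background, and it doesn't yet show a larger complex. The competable part is 0.04 in nuclear versus 0.02 in cytosol, while 0.06 of the nuclear rise survives competition. Equal bands at equal protein also fit a mostly cytosolic protein, since the cytosol usually contributes much more total protein per cell.

My first suspect for the residual is DNA and RNA, which matching protein doesn't equalize and which can stay soluble through a hard spin. They can slow the probe's tumbling by binding it, especially with a cationic dye, or possibly by raising viscosity. The probe could also be sticking to other nuclear material. Next is scatter or autofluorescence, which could explain the extra 15% intensity. Scatter is so polarized that it could account for much of the residual by itself. Third is the buffer, particularly if it carries glycerol, and salt differences could also change the specific binding.

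Before four, make mock buffers matching each fraction's final composition, and bring both fractions to the same salt, ideally around 150 mM. Save 10 µL of each for a blot, then spin the rest at 16,000 g or more for ten minutes, cold, since diluting high-salt extracts often causes precipitation.

In a low-volume 384-well plate, set up three 20 µL wells per fraction. Leave one untreated, give one excess unlabeled nanobody, and treat one with Benzonase for at least 20 to 30 minutes, longer if time allows, with about 2 mM free magnesium in all three. Read them before adding probe, so each supplies its own blank to subtract from the parallel and perpendicular channels. Add probe in a small volume, equilibrate for 20 minutes and reread alongside probe in the mock buffers. Then add competitor to the nuclease wells and read again once stable.

If spinning and blanking remove the residual, it was aggregates or optical background. A drop with nuclease points to nucleic acid, though a short digest may remove only part of it, and a high mock reading points to buffer. If the nuclear fraction still has the larger competable shift after digestion, follow it up on a fresh preparation with size exclusion or co-immunoprecipitation.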